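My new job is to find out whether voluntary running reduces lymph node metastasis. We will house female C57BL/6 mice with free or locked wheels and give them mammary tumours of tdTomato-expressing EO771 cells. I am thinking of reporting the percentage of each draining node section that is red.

Red area won't do. Follicular dendritic cell networks gather tdTomato even when little tumour spreads, so they could swamp any benefit of running. Requiring CD45 negativity won't rescue me, since they lack CD45 too.

I'll sample both groups at the same primary tumour size and add CD21/35, IgD and DAPI to my sections. That lets me find the networks within follicles and discard their signal, along with any in macrophages. Cell scoring is still untried against total fluorescence, but I'm going with counts of intact, nucleated, reporter-filled cells without CD21/35.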